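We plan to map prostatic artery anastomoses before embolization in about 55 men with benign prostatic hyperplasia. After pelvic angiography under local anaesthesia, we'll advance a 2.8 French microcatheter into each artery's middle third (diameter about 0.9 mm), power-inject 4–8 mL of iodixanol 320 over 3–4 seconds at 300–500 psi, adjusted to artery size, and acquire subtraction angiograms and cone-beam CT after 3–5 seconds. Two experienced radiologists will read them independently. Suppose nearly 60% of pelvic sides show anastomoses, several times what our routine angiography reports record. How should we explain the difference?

An anastomosis appears on an angiogram only when contrast flows through it. At rest, a small connection between the prostatic artery and a pudendal, vesical or rectal branch has similar pressure at both ends and may carry little flow. What matters is whether it is still in that state during imaging.

A 2.8 French catheter is about 0.93 mm across, essentially the diameter of the artery. Once it is advanced, the vessel is likely to be wedged or nearly so, and downstream pressure falls. Seconds of injection then deliver roughly 1–2.7 mL/s, equivalent to about 1.5–4 m/s in a 0.9 mm lumen and far above normal flow. Most of the 300–500 psi is lost along the catheter, but with little room for reflux, local pressure should still rise above that in neighbouring arteries. Quiet channels then distend and fill outwards, and both acquisitions record that forced filling. Even a modest pressure excess can reverse collateral flow, so this effect could account for much of the gap. Adjusting the dose within this range would not remove it, and both readers would see the same induced pattern.

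Better detection also contributes. Selective injection, cone-beam CT and deliberate searching reveal connections that routine reports omit or overlook. Because these change together with injection strength, the comparison cannot separate their contributions.

The 60% should therefore be reported as the frequency of anastomoses demonstrable under forceful, near-wedged injection. The channels are real, but the difference probably reflects pressure-driven filling as well as better imaging and recording. It does not show that 60% of sides shunt at rest or during slow embolization, although they could become routes for non-target embolization as pressure builds near stasis. To apportion the difference, a subset should first receive a gentle injection at embolization-like rates, ideally through a smaller catheter, followed by the power injection with position and imaging matched.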